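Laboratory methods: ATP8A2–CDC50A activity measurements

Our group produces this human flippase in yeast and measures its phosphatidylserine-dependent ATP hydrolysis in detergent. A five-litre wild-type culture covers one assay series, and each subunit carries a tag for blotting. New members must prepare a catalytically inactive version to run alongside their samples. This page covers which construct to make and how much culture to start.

Choose the glutamate-to-glutamine substitution in the actuator domain's dephosphorylation motif as your default. Its Drs2p counterpart, E342Q, is inactive and purifies normally, whereas the phosphorylation-site mutant D560N leaves both subunits poorly expressed. That evidence is qualitative and may not extend to ATP8A2, so check as follows.

1. Reserve the aspartate mutant for experiments that must exclude phosphoenzyme. A low-yield control also loses contaminants bound to the complex, which obscures why activity disappeared.

2. Grow small mutant and wild-type cultures in parallel, and probe equal membrane protein loads for both tags. Purification cannot recover protein that is absent.

3. Compare pilot eluates by culture volume against a wild-type dilution ladder, since equalising ATPase loads masks poor recovery.

4. Start 5/r litres, where r is mutant yield per litre over wild-type yield per litre. Change constructs if that volume is unmanageable.

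5. Measure equal eluate volumes with and without phosphatidylserine. Require normal subunit amounts, similar background and no stimulation, so that the samples differ only in the pump's activity.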